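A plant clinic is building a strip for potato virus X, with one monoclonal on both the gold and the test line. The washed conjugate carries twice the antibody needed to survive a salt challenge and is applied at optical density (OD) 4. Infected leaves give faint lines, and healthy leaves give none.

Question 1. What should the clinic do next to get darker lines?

Titrate loading and conjugate amount together. Cross 0.5–2 times the minimum stabilizing loading with OD 0.5–8 at fixed volume, keeping the stable combination with the darkest weak positive and clean blanks.

Question 2. Why not simply add more?

The detector reaches the virus first and may occupy the epitopes needed for capture, despite washing and repeated coat proteins. Raising either factor can weaken the line.

Question 3. Is less always better?

No, labs report mixed results. Some strips peak near OD 0.5, while others improve until background intervenes around OD 4–6. Check both directions.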